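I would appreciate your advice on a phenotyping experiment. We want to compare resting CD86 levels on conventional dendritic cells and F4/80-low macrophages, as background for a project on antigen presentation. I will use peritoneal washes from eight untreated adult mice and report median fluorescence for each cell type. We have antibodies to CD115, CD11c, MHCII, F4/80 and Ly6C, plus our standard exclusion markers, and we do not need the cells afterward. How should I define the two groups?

Divide the CD115+ CD11c+ cells by intracellular RELMα before you calculate any medians. This subset contains both monocyte-derived macrophages and apparent dendritic cells. A plain CD115 gate would blend dendritic cell CD86 into your macrophage value and leave those cells out of their own group. Buying CD64 or CD206 would not cure that.

Apply the surface antibodies, including CD86, in the cold. Then fix, permeabilize and add anti-RELMα, carrying a fluorescence-minus-one sample through the same treatment to locate the boundary.

Work within live CD45+ lineage-negative singlets that are F4/80-low and MHCII+. For each mouse, combine RELMα+ double-positive events with all CD115+ CD11c− events as macrophages. Combine RELMα− double-positive events with CD115− CD11c+ events as dendritic cells, first removing Ly6C+ double positives as probable maturing monocytes. Take your medians from these combined gates.

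The dendritic assignment comes from sparse evidence and does not guarantee purity, so also show CD86 for each component gate. If you later stimulate the mice, re-establish the split by testing reliance on CCR2 or Flt3L.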